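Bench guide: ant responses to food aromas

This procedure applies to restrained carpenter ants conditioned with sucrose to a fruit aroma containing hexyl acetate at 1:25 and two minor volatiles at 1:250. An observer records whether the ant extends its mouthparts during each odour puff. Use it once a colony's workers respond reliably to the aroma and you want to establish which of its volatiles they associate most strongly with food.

1. Dilute every volatile to 1:2500, as well as 1:250 and 1:25. Reaching tenfold below the weakest training level is the essential step, because stronger puffs can produce a positive score from very little learning.
2. Check learning and discrimination at 1:2500 in other workers, so that failure to smell is ruled out.
3. Pilot the range, which is borrowed from sparse honeybee evidence. Extend it downwards if all volatiles equal the aroma, and step partway back if none draws a response.
4. Train 30 or more ants per recipe. Include equal ratios and each volatile in excess, to see whether concentration decides the outcome.
5. Give unrewarded puffs, faintest first, in random order within levels. Counter extinction by rewarding the aroma for 0.5–1 second between them.
6. Exclude and report ants that abandon the aroma, since their refusals are uninformative.
7. Use Cochran's Q, then McNemar tests against the aroma at 0.05/k for k comparisons. Give proportions, because a nonsignificant result cannot prove equal learning. The ranking holds for that recipe alone.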